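A zinc site that refines to 80% occupancy seems to be partly empty. It may instead be full of manganese, carried over from the bacteria that made the enzyme. Manganese has fewer electrons, so a model told to use zinc matches the X-ray data by using less of it. In general, overstating a fixed quantity shrinks a fitted one, and understating it does the reverse.

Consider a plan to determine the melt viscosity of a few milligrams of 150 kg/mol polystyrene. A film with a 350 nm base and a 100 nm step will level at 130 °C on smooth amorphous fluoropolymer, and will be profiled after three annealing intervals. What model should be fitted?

The wall condition corresponds to the choice of element, and the fitted fluidity to the occupancy. Assuming no slip understates the flow at the wall, so fluidity rises and viscosity is underestimated, with little sign of misfit.

Slow levelling reduces slip without abolishing it. For long chains, the slip length b approaches aNe/n. With monomer size a = 0.3 nm, Ne = 517 monomers between entanglements, and the accompanying fitted adsorption parameter n = 0.45, this is 345 nm. Values near 300–350 nm hold above roughly 100 kg/mol, and tens of nanometres only for short chains. Taking 320 nm and the mean thickness of 400 nm, the viscosity would be low by 1 + 3 × 320/400 = 3.4.

Therefore obtain the viscosity from a no-slip fit to an identical film annealed alongside on bare silicon. Fix it in a model that includes slip, and fit b alone to the fluoropolymer profiles.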